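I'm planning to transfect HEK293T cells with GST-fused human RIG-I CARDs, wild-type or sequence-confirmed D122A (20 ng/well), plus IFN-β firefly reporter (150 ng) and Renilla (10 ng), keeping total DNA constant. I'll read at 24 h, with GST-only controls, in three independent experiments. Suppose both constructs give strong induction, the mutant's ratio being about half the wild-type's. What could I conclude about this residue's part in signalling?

Your comparison matches the amount of DNA, and Renilla corrects for delivery and general expression. Neither tells you how much CARD protein each plasmid produces, so a stability difference caused by D122A would not cancel.

Could the mutant simply fail to make protein? Strong induction over GST alone rules that out, since the cells must contain signalling-competent mutant CARDs. A partial shortfall is another matter. If the response is roughly proportional to dose, twofold less protein would explain your whole difference, and less would suffice if CARD assembly makes the response cooperative. A change of that size is plausible for a point mutant, even with the sequence confirmed. It would affect your explanation of the reduction, but not the finding that the mutant signals.

The other question is whether the two constructs sit on comparable parts of the response curve. Free CARDs are potent activators, and GST dimerisation may help them assemble, so wild-type could be near a ceiling that hides some of the mutant's defect. Your modest 20 ng dose limits this concern, and it cannot make an inactive protein give strong induction. It does mean that half the reporter signal need not equal half the activity per molecule.

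You could conclude that the Asp122 side chain is not essential for IFN-β promoter activation by the isolated CARDs, and that D122A retains substantial activity, with about twofold lower output under these conditions. That is compatible with a modest contribution to signalling or to protein stability. To distinguish them, run a short plasmid titration with an anti-GST blot and compare induction at matched protein levels. The result would not establish a particular binding contact, or the residue's role in RNA-triggered activation of full-length RIG-I.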